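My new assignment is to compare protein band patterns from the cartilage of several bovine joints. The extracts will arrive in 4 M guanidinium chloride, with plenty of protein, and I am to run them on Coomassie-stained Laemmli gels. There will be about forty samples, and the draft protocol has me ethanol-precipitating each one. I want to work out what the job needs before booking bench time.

Forty precipitations might be avoidable. Rich fly nuclear matrix extracts give usable lanes straight from 3 M guanidinium, despite the dodecyl sulfate aggregate. That isn't established for cartilage, so I need one recovery gel first.

I'll find a comparable protein mixture without guanidinium and prepare my normal amount three ways: untreated, in 3 M guanidinium chloride, and ethanol-precipitated from 3 M. A fourth lane gets half the untreated amount. Each sample gets one volume of 5× Laemmli buffer per four volumes, then boiling and a well-separated lane.

I'll run at 80 V until the aggregate appears and the dye enters the stacking gel, switch off, flush the wells, replace the gel compartment's buffer, and finish. After Coomassie staining, I'll judge only bands that visibly fade at half load. This tells me about recovery, though not whether flushing is necessary.

If the direct lane matches the full untreated one, I'll dilute each extract with one-third its volume of water, match loads, and run them that way. Otherwise, I'll use whichever treatment comes closer to the untreated lane.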